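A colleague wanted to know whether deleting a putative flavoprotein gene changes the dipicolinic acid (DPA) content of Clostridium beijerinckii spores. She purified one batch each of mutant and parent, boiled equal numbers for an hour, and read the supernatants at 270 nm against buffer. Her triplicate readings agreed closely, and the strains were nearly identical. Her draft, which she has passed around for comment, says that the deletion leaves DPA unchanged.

That sentence is not yet supported. Nucleotides and proteins also absorb at 270 nm, and spores with almost no DPA can give a high reading without ever being boiled. A buffer blank leaves this background in, and triplicates merely repeat it.

The essential addition is an unboiled control for every batch. Grow about three independent batches per strain and take two 1 ml aliquots from each, with about 2 × 10^7 spores apiece. Boil one for an hour while the other sits at 37°C. Pellet, then report both supernatant readings and the difference, boiled minus unboiled.

Confirm by terbium fluorescence. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm alongside DPA standards in matching buffer. If the assays conflict, believe terbium, provided a DPA spike is recovered.

This background is known from Clostridium difficile mutants, and its frequency elsewhere is unknown. Her spores may be normal, but for now the draft should say "unresolved."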